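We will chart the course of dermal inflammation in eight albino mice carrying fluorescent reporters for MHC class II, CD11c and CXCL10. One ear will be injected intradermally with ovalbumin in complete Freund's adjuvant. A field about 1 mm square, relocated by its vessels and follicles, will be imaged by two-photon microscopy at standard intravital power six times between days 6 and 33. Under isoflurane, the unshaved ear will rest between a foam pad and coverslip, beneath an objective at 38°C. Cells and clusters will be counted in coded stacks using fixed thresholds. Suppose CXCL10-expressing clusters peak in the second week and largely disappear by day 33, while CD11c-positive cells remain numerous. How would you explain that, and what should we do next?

Let's start with what separates day 33 from week two, besides the age of the response. The late field has been mounted and scanned more often, so could we be inflaming it ourselves? Laser injury and compression can recruit leukocytes, and any cumulative damage would not cancel between visits. But albino skin lacks melanin, the main source of laser heating in ears, and we have no shaving, a cushioned mount, ordinary power and days between sessions. To explain the pattern, that mild insult would have to rival complete Freund's adjuvant, then stop producing clusters while we kept repeating it. That is unlikely.

We are also applying one threshold to tissue whose optics change. Swelling and scarring scatter light, and they needn't dim all colours equally, so CD11c is an imperfect internal control. Still, swelling should be substantial around the peak, where it would hide clusters. We would need a large, late, channel-selective loss to erase them while leaving CD11c cells plentiful. Bleaching is a poor candidate too, because reporter protein is replenished between visits. Comparing cell brightness at matched depths in our existing stacks would expose any large drift.

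So we read this as a real waning of the local chemokine response. Most likely, Th1 cells meeting antigen-presenting cells release interferon gamma, which induces CXCL10 and draws in more CXCR3-positive cells. As antigen availability falls or regulation builds, that loop subsides, while dendritic cells and CD11c-positive macrophages persist or are replaced around the oil depot. Our counts cannot tell us whether the same cells switched off.

Next we should measure T cells, interferon gamma and CXCL10 protein at the peak and at day 33, and phenotype the remaining CD11c cells. Adjuvant without ovalbumin would test antigen dependence, interferon gamma blockade would test the loop, and late ovalbumin rechallenge would show whether the site can rapidly rebuild its clusters.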